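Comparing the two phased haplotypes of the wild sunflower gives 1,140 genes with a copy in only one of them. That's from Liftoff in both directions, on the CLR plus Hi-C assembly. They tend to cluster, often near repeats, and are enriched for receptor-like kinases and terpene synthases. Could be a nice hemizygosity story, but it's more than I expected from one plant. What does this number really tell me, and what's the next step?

It tells you that 1,140 gene models failed to transfer, which makes them candidates for hemizygosity. A few percent of genes is plausible in an outbred sunflower, and those families do vary in copy number. However, tandem arrays near repeats are also where assembly and Liftoff fail, so the enrichment supports either explanation.

First remove transposon genes and search the rest against the entire opposite haplotype and unplaced contigs with minimap2 and miniprot. Rerun Liftoff with -copies and -sc around 0.9. Hits in the syntenic position suggest divergent alleles or annotation failures.

Then search the assembly from before purging and phasing. Purging can remove real copies, and FALCON-Phase, if you used it, can trim unaligned haplotig ends. An allele present earlier but missing now is a processing loss. If ends were trimmed, edit the placement script to keep each haplotig's full length and rerun. With FALCON-Phase, also compare unzip-style haplotigs against the phased primary, because pseudohaplotypes copy primary sequence wherever a haplotig is lacking and can hide real hemizygosity.

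The decisive test uses reads, ideally Illumina, mapped to one haplotype at a time. Hemizygous genes should have half the usual depth across unique sequence, whereas full depth suggests a missing or collapsed allele. Divergent alleles can also give half depth, so require several CLR reads spanning the empty site on the other haplotype.

Check about 20 survivors by junction PCR, and repeat the enrichment test counting each tandem array once. If it holds, you have your story. Report unresolvable arrays separately.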